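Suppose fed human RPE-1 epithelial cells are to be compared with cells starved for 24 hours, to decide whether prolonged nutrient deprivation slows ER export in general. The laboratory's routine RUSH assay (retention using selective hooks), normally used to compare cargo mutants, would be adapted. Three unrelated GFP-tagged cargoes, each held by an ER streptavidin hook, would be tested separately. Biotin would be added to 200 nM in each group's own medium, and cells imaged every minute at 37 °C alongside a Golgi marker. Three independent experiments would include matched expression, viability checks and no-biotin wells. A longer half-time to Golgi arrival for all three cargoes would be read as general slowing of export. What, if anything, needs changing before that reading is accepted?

The half-time to Golgi arrival covers several consecutive steps: biotin enters the cell, reaches the ER lumen and occupies the hook, after which freed cargo leaves the ER and travels to the Golgi. A delay in any step lengthens it.

Matched expression addresses cargo load, viability checks address dying cells, and no-biotin wells reveal leakage. The Golgi marker allows arrival to be scored even if starvation reshapes the organelle, and one-minute sampling is adequate for transport that typically takes ten minutes or more. Three unrelated cargoes argue against a cargo-specific effect. However, all three share the same release step, so their agreement cannot exclude slower release.

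The question is then whether release is fast enough to ignore. RUSH commonly uses about 40 µM biotin, 200 times the proposed dose. At 200 nM, a cell volume of 2 pL holds only about 240,000 molecules, whereas an overexpressed hook could plausibly present millions of sites. Filling them would require sustained uptake, largely through the sodium-dependent multivitamin transporter, and could take a substantial part of the measured time.

For mutants compared in identical cells and medium, that delay is shared. Here it need not be. A day of starvation can alter transporter abundance and the sodium gradient, while the media may differ in competing pantothenate and in background biotin that already occupies some hooks. The net direction is uncertain, so unequal release could either mimic slower export or hide it. None of the listed controls would detect this.

The biotin dose therefore needs changing. Release should be triggered with 40 µM in each group's own medium, which preserves the nutritional contrast. One cargo should also be tested at a higher dose, such as 120 µM, in both fed and starved cells, to confirm that half-times no longer shorten. If all three cargoes remain delayed at that plateau, the result supports a general slowing of ER-to-Golgi transport. A delay seen only at 200 nM would not.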